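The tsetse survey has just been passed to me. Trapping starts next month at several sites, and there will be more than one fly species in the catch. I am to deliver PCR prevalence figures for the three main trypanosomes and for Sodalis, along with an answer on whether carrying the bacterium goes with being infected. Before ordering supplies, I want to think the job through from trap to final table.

The usual approach is to homogenise the entire fly so that nothing is missed, but that also counts parasites it has merely eaten. Their DNA reportedly survives up to eight days in the abdomen and only 24 hours in the head. Residue positivity is roughly the infected fraction of meals times that window, divided by the feeding interval. If I assume 4% of meals and a feed every four days, I get up to 8% of abdomens against 1% of heads. So my key decision is to extract just the head and proboscis.

I might be tempted to drop T. brucei and Sodalis, since they mainly live further back. That would be a mistake. Heads contain foregut and salivary ducts and yield both, alongside T. vivax and T. congolense, with T. brucei well above dissection rates.

First, I'll have flies collected straight into 95% ethanol, protecting the wings so I can estimate age from fray. Each head comes off with a fresh blade, proboscis attached, and the body is stored separately. I'll freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in about 60 µL.

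Next come ITS1 PCR for trypanosomes and a Sodalis PCR on the chromosomal haemolysin gene, reportedly more dependable than plasmid targets. Negatives get a tsetse PCR, representative positives get sequenced, and apparent Sodalis absence gets qPCR to catch low densities.

For each trypanosome, I'll fit a logistic regression on Sodalis, sex, age and one factor combining site and fly species, because pooled populations can show false associations. Interactions go in only if positives are plentiful.

My report must call head positivity a proxy. It can reflect a meal within the past day, misses midgut-only infections and doesn't prove transmissibility. Establishment and maturity require dissection. The timings are preliminary, more sensitive assays may lengthen them, and sensitivity against dissection is unknown. If money allows, I'll test some paired abdomens, reading abdomen-only positives as either residue or immature infection.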